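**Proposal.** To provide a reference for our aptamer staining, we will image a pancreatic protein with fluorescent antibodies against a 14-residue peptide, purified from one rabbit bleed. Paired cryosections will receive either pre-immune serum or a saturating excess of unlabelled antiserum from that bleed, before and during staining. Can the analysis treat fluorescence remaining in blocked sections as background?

**Review.** Subtracting a blocked image assumes that the blocker reaches every target site the probe can use. This can fail when the two have separate origins. An antiserum may concentrate on half of a short peptide while an aptamer binds the other half, so genuine staining survives and is mistaken for background.

That requires the probe to have a specificity the blocker lacks. Here both come from the same bleed. However unevenly the rabbit responded, every labelled antibody faces an excess of unlabelled counterparts seeking the same epitope, and any stretch left uncovered is also invisible to the probe. Treat the remaining fluorescence as background for these antibody images, and subtract it pair by pair as proposed.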